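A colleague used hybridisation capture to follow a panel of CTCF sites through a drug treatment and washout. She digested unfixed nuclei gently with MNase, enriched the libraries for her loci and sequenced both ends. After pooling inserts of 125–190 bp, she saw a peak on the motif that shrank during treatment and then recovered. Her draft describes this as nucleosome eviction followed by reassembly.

That peak could be CTCF itself, because bound sites can leave roughly 122–137 bp fragments in gentle native digests, with or without capture. She should plot those separately and map flanking nucleosomes with 162–188 bp inserts, dropping the intervening 147 bp class. Findings differ among labs, so she should check these boundaries on a plot of length against position. Fragile nucleosomes may also contribute centrally. Claiming that either particle leaves requires CTCF ChIP at each time point and H3 ChIP at two digestion strengths, where central H3 lost on stronger digestion suggests fragile nucleosomes.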